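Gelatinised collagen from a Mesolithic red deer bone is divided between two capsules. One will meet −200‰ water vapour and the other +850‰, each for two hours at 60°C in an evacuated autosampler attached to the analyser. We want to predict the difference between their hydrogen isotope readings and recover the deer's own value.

Each reading mixes fixed hydrogen with an exchangeable fraction f:

δtotal = (1 − f)δfixed + fδex.

Here δex = α(δwater + 1000) − 1000, with fractionation factor α. Subtracting the readings cancels δfixed, leaving Δ = 1050αf.

Under these online conditions f is about 0.06, roughly 0.05–0.10, so α = 1 predicts around 63‰. The customary 17–25% overshoots even when halved. It derives mostly from offline procedures, possibly inflated by re-adsorbed water.

Because laboratories report mixed results, check f = Δ/(1050α) yourself, then solve δfixed = (δtotal − fδex)/(1 − f).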